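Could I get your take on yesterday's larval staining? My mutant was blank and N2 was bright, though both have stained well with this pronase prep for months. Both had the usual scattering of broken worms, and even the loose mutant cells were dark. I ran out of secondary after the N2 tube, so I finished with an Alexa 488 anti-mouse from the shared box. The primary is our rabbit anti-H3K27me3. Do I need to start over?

Probably not. The mutant got an anti-mouse secondary, which won't detect your rabbit primary. That also explains why the broken worms and loose cells were dark, since a permeabilization problem would have spared them.

The primary should still be bound, so if you have mutant sample left, wash it three times for 10 minutes in PBS-Tween and add an anti-rabbit secondary, ideally the same product and dilution you used for N2 (typically 1:500 to 1:1000). Incubate for one to two hours at room temperature in the dark, wash and mount. There's no need to strip the anti-mouse. Keep the sample wet at 4°C while you find some.

If everything is mounted in a non-hardening medium, soak the coverslip off in PBS and restain whatever you recover, expecting some losses. Hard-set slides are usually easier to repeat.

Signal in the mutant's somatic nuclei will confirm the diagnosis. If it stays dark, reapply primary and then secondary, with some spare N2 alongside to check the new reagent, and make a fresh prep only if that fails.

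The rescue is fine for seeing whether the mark is present and where. For an intensity comparison, repeat both strains together, because they've now been handled differently. Make one master mix of each antibody with about 10% extra, so you find out you're short before the first tube.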